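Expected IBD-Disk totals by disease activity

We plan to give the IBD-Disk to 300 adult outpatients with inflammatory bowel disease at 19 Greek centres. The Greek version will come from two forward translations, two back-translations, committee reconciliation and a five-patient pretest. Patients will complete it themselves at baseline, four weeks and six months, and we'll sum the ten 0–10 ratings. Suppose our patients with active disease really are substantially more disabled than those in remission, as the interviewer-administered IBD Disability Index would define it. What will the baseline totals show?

If the baseline totals failed to separate groups that truly differ in disability, despite a smooth translation and pretest, the cause would have to lie in how patients used the questionnaire or in what it measures.

One candidate is unsupervised scoring. A five-person pretest could miss an occasional tendency to reverse the agreement scale or misread an item. However, one faulty item affects only a tenth of the scale, and even complete reversal by 5% of patients in each group would shrink the mean difference by only about 10%. Erasing it would require widespread misunderstanding, which is unlikely with short, concrete statements that have been translated, back-translated and reconciled.

Another candidate is a mismatch between self-rated burden and interviewer-rated disability. Fatigue, poor sleep, joint pain and distress often persist in remission, while embarrassment may suppress answers about sexual function. These effects could narrow the gap, but the Disk was derived from the Disability Index and covers largely the same domains. Persistent symptoms therefore count on both instruments, and a substantial difference on the Index has already been assumed. Abdominal pain, bowel control, energy and work should all move with activity. Skipped items need a rule so that they are not silently scored as zero, but they are unlikely to hide the difference.

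Baseline totals should therefore be clearly higher in active disease than in remission on the 0–100 scale, with higher scores indicating greater disability. Remission scores will generally sit above zero, and individual scores will overlap. As a rough illustration, with 100 active patients, 200 in remission and a standard deviation of 20, the standard error of the difference would be about 2.5 points, so a gap of 15–20 points would be readily detected.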